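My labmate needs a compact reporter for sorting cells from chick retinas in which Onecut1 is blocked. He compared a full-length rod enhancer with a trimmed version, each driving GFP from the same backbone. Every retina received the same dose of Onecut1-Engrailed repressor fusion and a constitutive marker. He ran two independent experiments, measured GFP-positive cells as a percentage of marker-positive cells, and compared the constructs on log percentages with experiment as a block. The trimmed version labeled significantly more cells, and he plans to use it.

His comparison answers his question. The known trouble with repressor fusions appears when samples given the fusion are compared with samples given the repressor domain alone. Even unrelated enhancers can climb about 2- to 4-fold between those conditions, so a claim of specific induction requires a fold change clearly larger than that of an enhancer from another cell type.

Here, every retina got the same fusion at the same dose. Whatever general effect it has is part of the condition in which he intends to sort, and the groups differ only in the reporter. He is not measuring induction, so an unrelated enhancer would add nothing to the decision.

He should report the trimmed-to-full-length ratio with its confidence interval and show the percentages for individual retinas. The ordinary checks apply: gates should be identical, retinas should be the unit of replication, and the difference should point the same way in both experiments. With those satisfied, he can conclude that the trimmed enhancer labels more cells under Onecut1 blockade and go ahead with it.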